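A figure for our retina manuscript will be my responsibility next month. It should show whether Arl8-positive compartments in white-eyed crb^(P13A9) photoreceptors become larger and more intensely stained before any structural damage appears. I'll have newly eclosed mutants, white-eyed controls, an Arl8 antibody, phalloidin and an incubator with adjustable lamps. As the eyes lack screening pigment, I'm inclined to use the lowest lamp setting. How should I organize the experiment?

I should use bright 12-hour days, at 2,100–2,500 lux, with 12 hours of complete darkness each night. In this stock, that schedule can bring out larger, brighter Arl8 clusters without obvious rhabdomere loss.

My instinct to protect the eyes might cost me the result. The change requires light, and nobody has established how little is enough. Anecdotally, even the usual alignment of Arl8 near the rhabdomere bases in controls is dependable only with bright days. Total darkness erases the difference, and so does nonstop bright light, because the controls then develop clusters as well. Perhaps rhodopsin turnover loads the degradative pathway, or perhaps a daily cycle is all the defect needs. I can make the figure without settling that.

Here is my order of work.

1. I'll measure lux where the vials will stand and check for light leaks during the night.
2. I'll use standard cornmeal food, because the change also requires dietary carotenoids.
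3. I'll house mutants and controls side by side at 25°C for five days, keeping a second set for day ten.
4. I'll dissect about six hours after lights-on and stain both genotypes together for Arl8 and actin.
5. I'll confirm in the phalloidin channel that rhabdomeres are intact. Otherwise I can't call the change early.
6. I'll collect stacks with identical settings and code the filenames. In slices at least 1 µm apart, I'll detect spots at least five standard deviations above the regional mean.
7. I'll divide each stack's mean spot size and intensity by the corresponding parallel control mean, and treat each fly as one replicate.

If day five shows no separation, I'll examine control alignment and check the food before turning to the ten-day set. These settings wouldn't automatically suit a stronger allele or pigmented eyes, but they fit my flies. I'm booking the incubator for the bright cycle.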